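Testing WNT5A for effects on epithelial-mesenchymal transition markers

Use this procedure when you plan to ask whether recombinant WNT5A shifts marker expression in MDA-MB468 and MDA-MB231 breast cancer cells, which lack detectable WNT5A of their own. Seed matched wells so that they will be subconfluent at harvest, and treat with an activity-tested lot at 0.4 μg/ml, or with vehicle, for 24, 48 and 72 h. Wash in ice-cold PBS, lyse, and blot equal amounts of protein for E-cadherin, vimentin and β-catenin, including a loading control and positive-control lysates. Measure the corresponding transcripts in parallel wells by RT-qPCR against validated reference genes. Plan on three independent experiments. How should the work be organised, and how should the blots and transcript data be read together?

I first think about where each line starts. MDA-MB468 is epithelial, with E-cadherin and little vimentin, whereas MDA-MB231 has abundant vimentin and essentially no E-cadherin. Some bands should therefore be absent, and the positive-control lysates let me interpret those blanks.

Is 72 hours long enough? A complete change of state can take longer, but responsive cells usually shift marker transcripts within a day or two and proteins within about three days. To miss an effect entirely, I would need both to stay flat throughout and move only later. That is possible, but it only limits my conclusion to the period tested.

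What else do the materials do? WNT5A can adsorb to plastic and lose activity in warm medium, so I would use carrier protein and renew it daily. Fresh serum, carrier and any detergent can affect signalling, but identically fed vehicle wells account for them. Crowding on the plastic changes junction proteins, which subconfluent harvesting limits. Calcium-free PBS loosens cadherin contacts, but a brief cold wash will not appreciably change total protein. Mild lysis could leave much of the vimentin and some junctional protein in the pellet, so I would simply use an SDS-containing buffer for every sample.

I would run the plan as described, with a vehicle control for each line and time point, parallel protein and RNA wells, and each treated sample beside its control on the same gel. I would normalise unsaturated bands to the loading control and transcripts to the reference genes, then compare fold changes within each line. Lower E-cadherin with higher vimentin suggests a mesenchymal shift, and the reverse suggests an epithelial one, especially if RNA moves first. A protein change alone suggests altered translation or turnover, particularly for β-catenin, whose total level does not measure its signalling. If both readouts stay level, I would conclude that WNT5A does not shift these markers at this dose within 72 hours.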